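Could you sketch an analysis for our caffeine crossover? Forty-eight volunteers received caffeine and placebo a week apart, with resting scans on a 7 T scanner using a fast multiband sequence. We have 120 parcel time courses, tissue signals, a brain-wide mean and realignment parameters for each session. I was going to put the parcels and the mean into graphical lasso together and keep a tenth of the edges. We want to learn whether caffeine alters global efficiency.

The most useful change is to remove the mean before estimating anything. People may move differently on caffeine, and your density lies within the roughly 5–25% band where graphical lasso metrics follow motion. That sensitivity fades only in denser graphs. Entering the mean alongside the parcels should leave it unchanged, whereas prior regression lessens it.

1. Clean each session of drift, white matter and cerebrospinal fluid signals, and 24 motion terms: six parameters, their preceding values, and both sets squared.
2. Fit parcel = a + b·mean + e, and carry e forward. Run a parallel branch without this step, which can distort condition differences.
3. Tune each session's penalty to matched densities spanning 2–50%.
4. At every density, correlate efficiency with mean framewise displacement. Compare branches with a paired bootstrap, resampling volunteers with both their sessions.
5. Fit efficiency ~ treatment + period + mean displacement + mean pairwise correlation, with a random intercept per volunteer. If caffeine changes movement, this adjustment may also remove real effects.

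The evidence is slim and does not establish the benefit for your acquisition, so use step 4 as your check.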